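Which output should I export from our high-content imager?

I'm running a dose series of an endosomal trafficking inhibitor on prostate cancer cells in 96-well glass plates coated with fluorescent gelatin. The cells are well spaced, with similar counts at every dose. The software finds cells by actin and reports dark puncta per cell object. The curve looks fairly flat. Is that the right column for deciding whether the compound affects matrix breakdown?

Your compound targets trafficking, yet that column ignores everything outside the cell objects. Secreted, vesicle-borne protease can act out there, and its effect may shift far more than degradation under cells. A whole-well total would blur the two.

Plot two curves: inside puncta per degrading cell, and outside puncta per unit of cell-free area. Use wells without cells to estimate false puncta. Outside puncta might also be footprints, so track treated and control cells on identically coated plates. Similar speeds argue against a difference in travel, without proving secretion.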